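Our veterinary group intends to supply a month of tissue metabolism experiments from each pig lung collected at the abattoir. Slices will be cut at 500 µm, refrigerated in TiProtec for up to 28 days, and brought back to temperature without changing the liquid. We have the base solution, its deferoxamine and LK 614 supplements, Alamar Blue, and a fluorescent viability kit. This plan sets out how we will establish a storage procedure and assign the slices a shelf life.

An Alamar Blue signal arises when cells reduce resazurin, whereas a live/dead image mainly records which membranes are intact. Stored tissue can therefore stain well while metabolizing poorly. In human lung slices rewarmed in their storage solution, TiProtec's iron chelators can widen this gap. They make little metabolic difference at two weeks, but can leave activity around fivefold lower by four, with similar staining. That evidence is narrow and may not transfer to pigs, so we will test both recipes before adopting either.

The deciding measurement will be metabolic activity after rewarming at the full intended storage time.

1. Slices will rest overnight in culture medium before we measure each animal's baseline.
2. We will randomize 4 mm punches from each slice to chelator-free TiProtec or TiProtec with fresh 100 µM deferoxamine and 20 µM LK 614, allocating separate punches to days 14, 21 and 28.
3. Punches will remain at 4 °C in 500 µL containing 1% penicillin/streptomycin, with no solution changes.
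4. On each test day, they will spend three hours at 37 °C in that same liquid. We will then assay triplicates with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12, alongside tissue-free blanks.
5. For each pig, recipe and day, the percentage retained will be 100 × (stored signal − blank) / (baseline signal − blank).
6. We will report paired differences between recipes at each duration, treating the animal as the replicate. Durations will not be pooled, because an early tie could dilute a late difference.
7. We will adopt the recipe that retains more activity at days 21 and 28, regardless of staining. Shelf life will be the longest tested duration meeting an activity threshold set beforehand.

If tissue allows, an extra group will be stored with chelators and rewarmed without them, although this rescue is untested. Should neither recipe meet the threshold beyond day 14, we will collect lungs fortnightly.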